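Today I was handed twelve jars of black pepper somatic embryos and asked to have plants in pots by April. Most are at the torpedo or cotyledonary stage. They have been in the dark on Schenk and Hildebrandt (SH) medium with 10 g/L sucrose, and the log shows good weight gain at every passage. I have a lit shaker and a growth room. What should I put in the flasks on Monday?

Simply tripling the sucrose is the routine move, but pepper embryos then keep proliferating and make glassier plantlets with feeble taproots. I could see plenty of conversion and still lose around half in pots, even after rooting on charcoal. Glucose should give me thick, branching roots fit for direct planting.

So Monday's medium is full-strength liquid SH with 30 g/L glucose, no sucrose and no hormones, adjusted to pH 5.8 and autoclaved. Each 250 mL flask gets 50 mL and about 50 mg of embryos, shaken at 25°C on 16-hour days. I will change the medium at day 15. Near day 30, sturdy plantlets go into half sand, half potting soil, under damp clear bags for 15 days. My stock jars stay on sucrose so they keep multiplying.

This advice rests on one laboratory's experience, so I will begin with three flasks of each sugar and note root thickness, branching and glassiness. I will scale up whichever gives more hardened plants per starting embryo.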